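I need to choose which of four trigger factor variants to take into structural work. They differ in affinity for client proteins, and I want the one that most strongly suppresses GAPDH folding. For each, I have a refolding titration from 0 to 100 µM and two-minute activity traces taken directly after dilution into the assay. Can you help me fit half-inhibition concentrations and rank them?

Remeasure the yields before ranking anything. A tight binder can hold nearly folded subunits and delay their assembly in the cuvette, so short traces mimic dose-dependent inhibition of folding.

Record until each slope stops climbing, initially allowing 30–60 minutes, since lags can outlast ten. Using each trace's steepest sustained linear segment and equal enzyme amounts, calculate yield as 100 × (sample slope − blank slope)/(native slope − blank slope). Fit inhibition curves only to whatever decline remains. That decline alone does not prove blocked folding, so test the bound protein's protease resistance before choosing.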